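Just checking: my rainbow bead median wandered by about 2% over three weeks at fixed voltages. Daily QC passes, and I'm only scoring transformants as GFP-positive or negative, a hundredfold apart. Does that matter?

No, that doesn't matter. A 2% wander over three weeks is normal for a healthy cytometer and is negligible against a hundredfold separation. Keep the same voltages, place the gate in the gap using an untransformed control and a known positive, and carry on scoring.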